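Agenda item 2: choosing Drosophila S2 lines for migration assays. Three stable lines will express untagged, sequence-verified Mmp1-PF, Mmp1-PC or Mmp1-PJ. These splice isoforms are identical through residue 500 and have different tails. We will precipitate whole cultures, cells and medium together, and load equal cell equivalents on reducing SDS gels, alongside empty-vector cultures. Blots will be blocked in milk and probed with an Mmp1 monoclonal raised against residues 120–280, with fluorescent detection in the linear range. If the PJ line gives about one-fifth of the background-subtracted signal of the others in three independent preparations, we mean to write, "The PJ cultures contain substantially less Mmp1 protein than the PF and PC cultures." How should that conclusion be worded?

A fivefold difference is a large effect, so any rival explanation has to hide about 80 percent of the PJ protein while sparing the other two. The obvious candidate is location, since different tails could leave one isoform on the cell and release another into the medium. That could easily produce a fivefold difference in a cell pellet, but here both pools are precipitated together and loaded by cell equivalents. Moving protein between them leaves the total unchanged.

Unequal recognition is no more persuasive. The immunogen ends 220 residues before the sequences diverge, the constructs are verified, and reduction and denaturation remove any plausible masking by a folded tail. Each molecule offers the same single epitope. Removal of the prodomain or clipping of the tail would be expected to shift the signal to a smaller band, where it still counts as Mmp1, whereas degradation through the epitope is a real loss of protein.

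Recovery and transfer can vary somewhat with a tail's length or hydrophobicity. However, these proteins share 500 residues, precipitate amid a great excess of other protein, and are dissolved in SDS, so a reproducible fivefold bias is unlikely. Endogenous Mmp1 and nonspecific binding are covered by the empty-vector cultures. Subtracting endogenous signal would make the ratio describe the added protein, but the direction of the difference would hold. Linear detection excludes saturation, and three preparations make a loading accident improbable.

The lines could certainly differ in transgene copy number, transcription or protein turnover. Those would be explanations for a lower amount, however, and the proposed sentence claims only the amount in these cultures, which is what the experiment measures.

Keep the wording: "The PJ cultures contain substantially less Mmp1 protein than the PF and PC cultures." If the result comes out as described, I am confident that it supports this sentence without further qualification or controls.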